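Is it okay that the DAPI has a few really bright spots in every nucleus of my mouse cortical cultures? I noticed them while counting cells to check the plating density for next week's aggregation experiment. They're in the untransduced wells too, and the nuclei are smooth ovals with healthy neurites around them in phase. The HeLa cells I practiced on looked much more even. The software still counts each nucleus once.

Yes, that is normal for mouse cells. The spots are chromocenters, clusters of tightly packed, AT-rich DNA from around the centromeres, which DAPI stains strongly. Human cells such as HeLa lack these large AT-rich clusters, so their nuclei look more even. The number and size of the spots vary with cell type and change as neurons mature.

A dying cell would instead have a shrunken, uniformly bright or fragmented nucleus, usually with beaded neurites. Your smooth ovals and healthy neurites look right, and since the software counts each nucleus once, you can use the density figures as they are. For next week's experiment, just outline nuclei with a little smoothing and hole filling, so that the mask includes the dimmer areas where a nuclear inclusion might sit.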